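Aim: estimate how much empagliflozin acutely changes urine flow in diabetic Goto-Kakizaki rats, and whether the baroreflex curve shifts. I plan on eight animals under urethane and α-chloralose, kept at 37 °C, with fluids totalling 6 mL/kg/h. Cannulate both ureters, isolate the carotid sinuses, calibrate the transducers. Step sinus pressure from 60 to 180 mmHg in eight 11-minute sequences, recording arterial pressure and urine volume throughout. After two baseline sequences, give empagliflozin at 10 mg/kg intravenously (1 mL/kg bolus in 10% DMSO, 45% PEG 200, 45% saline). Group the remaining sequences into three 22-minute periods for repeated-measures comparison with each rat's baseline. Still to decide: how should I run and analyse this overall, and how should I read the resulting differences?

Let's put everything in the syringe on the board. The volume, 1 mL/kg, equals only ten minutes of maintenance fluid, so it is minor. The solutes are larger: about 0.5 g/kg of PEG 200, or 2.5 mmol/kg, plus 1.4 mmol/kg of DMSO. Small PEG is freely filtered and poorly reabsorbed, so we are giving roughly the osmotic equivalent of a diuretic dose of mannitol.

Now we set that beside the drug, using rough figures. With filtration at 7 mL/min/kg, glucose at 15 mM and 40% escaping reabsorption, empagliflozin sends about 3 mmol/kg of glucose into the urine over 66 minutes. If half to three quarters of the PEG leaves in that time, it adds 1.3 to 1.9 mmol/kg. At around 600 mOsm/L, glucose carries about 5 mL/kg of water and PEG about 2 to 3. These are comparable, they overlap in time, and the baseline contains neither.

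Next we check fluid balance. We infuse 6.6 mL/kg over those 66 minutes, which the combined diuresis plus basal urine could exceed. A deficit of a few mL/kg is modest, but together with anaesthetic drift it could produce a small late baroreflex shift.

As planned, we should see urine flow rise, but the change will overstate empagliflozin's effect, with perhaps a quarter to a half coming from solvent. We need a randomized vehicle-only group on the same schedule, ideally with much less PEG in both groups. Giving vehicle first in the same rat would leave carryover. We then compare changes from baseline between groups through the treatment-by-period interaction, using whole sequences for urine flow and fitted logistic parameters for the baroreflex. We should also compare flow at matched arterial pressure and measure urinary glucose, sodium and osmolality. Only the diuresis or curve shift beyond that seen with vehicle belongs to empagliflozin.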